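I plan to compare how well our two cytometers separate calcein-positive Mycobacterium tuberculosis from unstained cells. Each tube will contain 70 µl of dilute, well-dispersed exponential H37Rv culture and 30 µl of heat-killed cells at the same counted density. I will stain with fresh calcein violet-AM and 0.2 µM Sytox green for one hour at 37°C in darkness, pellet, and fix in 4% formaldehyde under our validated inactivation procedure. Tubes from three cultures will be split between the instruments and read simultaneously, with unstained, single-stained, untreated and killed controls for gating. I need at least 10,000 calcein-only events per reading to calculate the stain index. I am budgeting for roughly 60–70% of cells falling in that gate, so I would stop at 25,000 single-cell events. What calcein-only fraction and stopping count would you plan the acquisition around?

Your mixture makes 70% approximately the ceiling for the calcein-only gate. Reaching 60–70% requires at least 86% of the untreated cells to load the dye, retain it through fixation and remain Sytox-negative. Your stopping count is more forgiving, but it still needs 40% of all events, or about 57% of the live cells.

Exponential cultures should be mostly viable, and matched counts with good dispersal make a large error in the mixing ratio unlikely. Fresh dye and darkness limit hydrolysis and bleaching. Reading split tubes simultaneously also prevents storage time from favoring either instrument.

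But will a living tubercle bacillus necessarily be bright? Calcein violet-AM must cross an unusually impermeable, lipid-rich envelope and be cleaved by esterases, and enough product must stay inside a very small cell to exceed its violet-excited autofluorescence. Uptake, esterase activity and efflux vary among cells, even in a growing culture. How many cells this leaves dim cannot be calculated from the envelope's chemistry. It has been measured experimentally with these dyes, and the answer is very few. Exponential H37Rv stained for an hour becomes clearly calcein-positive and stays so through formaldehyde fixation, with about 90–95% of cells in the calcein-only gate. Slow growth does weaken the signal, but your use of exponential cultures removes that worry.

The killed cells you add are therefore what mainly sets the fraction. With 70% of each tube coming from the growing culture, you should see about 65% calcein-only, and 25,000 singlets will yield a little over 16,000 useful events. Even the less sensitive cytometer could lose a third of those and still meet your minimum. Media differ and the typical figure has a limited basis, so look at your dual-stained untreated control as you set the gates. With the boundary drawn around its whole live cluster, it should read near 90% or above.

Your budget of 60–70% is sound, and 25,000 single-cell events per reading leaves ample room on both machines.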